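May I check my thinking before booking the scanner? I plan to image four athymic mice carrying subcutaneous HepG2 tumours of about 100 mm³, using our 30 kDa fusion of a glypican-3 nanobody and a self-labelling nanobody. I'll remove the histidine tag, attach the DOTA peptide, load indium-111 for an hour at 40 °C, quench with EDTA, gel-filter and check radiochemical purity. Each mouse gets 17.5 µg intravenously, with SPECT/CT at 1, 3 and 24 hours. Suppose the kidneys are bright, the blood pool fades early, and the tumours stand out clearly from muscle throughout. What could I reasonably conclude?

You could conclude that the labelled fusion visualises subcutaneous HepG2 tumours from 1 to 24 hours, with rapid blood clearance and a pattern consistent with renal handling. That would be a sound feasibility result, compatible with glypican-3 targeting.

The kidneys are what I'd expect. A 30 kDa protein is filtered fairly readily and taken up by the proximal tubules, where indium-DOTA catabolites stay trapped. Removing the histidine tag may reduce that uptake but won't abolish it. Filtration also explains the fading blood pool. Substantial free indium would tend to bind transferrin and give lingering blood, liver and marrow activity, and your quench, gel filtration and purity check guard against injecting it. With a half-life of 2.8 days, about 78% of the indium remains undecayed at 24 hours, so the last scan is practical.

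What I'd think hardest about is whether the tumours could light up without binding. They have leaky vessels and muscle is an undemanding comparator, so some contrast at one hour could be passive. By 24 hours, with little tracer in the blood to replenish it, most unbound protein should have washed out. Clear retention then favours binding, particularly as HepG2 expresses glypican-3 strongly. Still, a little nonspecifically trapped indium can stand out against nearly empty muscle, so these images can't tell you what fraction is specific. If you later want that claim, you would need a blocked group, a nonbinding fusion or a glypican-3-negative tumour.

For finding out whether this construct images these tumours, four mice scanned serially is reasonable, and I'd book the scanner. Include a calibration standard, report uptake and tumour-to-muscle ratios for each mouse, and count the excised tissues after the last scan to get percentage injected dose per gram.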